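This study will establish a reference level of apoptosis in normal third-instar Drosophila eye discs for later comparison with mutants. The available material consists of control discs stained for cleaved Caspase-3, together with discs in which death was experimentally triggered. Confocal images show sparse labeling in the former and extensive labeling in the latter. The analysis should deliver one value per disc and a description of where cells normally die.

**Required evidence.** The baseline will not be described as low until our controls have been stained for cleaved Dcp-1. Caspase-3 can respond strongly to triggered death while underdetecting developmental death, so the positive control does not validate the sparse result.

**Uncertainty.** Dcp-1 can disclose an otherwise missed band immediately anterior to the furrow. However, its advantage rests on limited qualitative evidence, and some laboratories obtain almost no signal, for reasons not understood. Our controls will determine what holds here.

**Staining.** Sibling discs will receive either Caspase-3 or Dcp-1 antibody (Asp216, starting dilution 1:200), as their shared rabbit host prevents routine co-staining. Phalloidin will mark the furrow.

**Outcome.** On maximum projections, the apoptotic index will equal Dcp-1-positive pixels in the eye field anterior to the furrow divided by all pixels there. Microscope settings and threshold will remain fixed.

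**Interpretation.** Signal will be accepted as apoptotic if joint knockdown of *reaper*, *hid* and *grim* in progenitors brings the index near zero. Its marker, location and index will then be reported. Two nearly blank stains will be recorded as little detectable apoptosis, with no inference that death is absent.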